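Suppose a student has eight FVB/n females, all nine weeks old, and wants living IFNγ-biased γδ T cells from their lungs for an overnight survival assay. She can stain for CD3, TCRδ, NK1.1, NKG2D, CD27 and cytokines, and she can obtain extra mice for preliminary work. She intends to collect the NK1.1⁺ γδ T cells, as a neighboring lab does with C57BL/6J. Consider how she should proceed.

Which γδ subset stains most strongly for NK1.1 depends on the mouse strain. It is the CD27⁺, IFNγ-biased subset in C57BL/6J lung and the CD27⁻, IL-17-biased subset in FVB/n lung.

**Question 1. What would her intended sort deliver, and would NKG2D do better?**

It would probably concentrate IL-17-biased cells, including Vγ6⁺ cells, so her survival measurements would concern a population she never meant to study. Tightening the gate around brighter cells would not solve this. Neither would NKG2D, which is higher on CD27⁻ cells in both strains.

**Question 2. How can she choose a marker for her own colony?**

She should test it against cytokine production, particularly as the reversal is not established across FVB/n colonies. She begins by pooling spare lungs, budgeting approximately 5,000 sorted γδ T cells apiece, with CD27⁺ cells in the minority. After a three-hour incubation with PMA, ionomycin and brefeldin A, she stains one sample for NK1.1 (PK136), CD27 (LG.3A10), IFNγ and IL-17A, gating on viable CD3⁺ TCRδ⁺ events.

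Fluorescence-minus-one controls locate the boundaries, while unstimulated cells disclose background and altered marker expression. C57BL/6J cells supply a reference, and an inverted pattern there calls for a technical check.

For each cytokine, she divides the producer frequency in the marker-positive gate by that in total γδ T cells. She retains the marker only if the ratio is above one for IFNγ and below one for IL-17A.

**Question 3. If only CD27 meets both conditions, what follows?**

She can conclude that CD27 enriches the desired cells in her preparation. She has not learned why the strains differ, or established the purity and recovery of a live sort. Ifng transcripts occur in Cd27-low cells too, so some producers may escape collection. She should go ahead with a CD27⁺ sort, accepting NK1.1-positive and NK1.1-negative cells alike.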